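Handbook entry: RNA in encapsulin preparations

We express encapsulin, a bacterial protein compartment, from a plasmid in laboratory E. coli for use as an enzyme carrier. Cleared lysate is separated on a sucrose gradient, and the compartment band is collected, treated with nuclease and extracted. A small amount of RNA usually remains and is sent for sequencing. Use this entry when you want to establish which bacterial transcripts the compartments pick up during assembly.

These reads come from everything that sediments at that depth and survives digestion, which can include cellular RNA complexes outside the compartments.

1. Process equal numbers of empty-vector and producing cells identically, ideally three times, to measure that background.
2. Collect the same gradient position, even where no band shows, because background varies with depth.
3. Digest, extract and sequence both alike, so handling cannot explain differences.
4. Divide each transcript's compartment counts per million by its control value, because abundance alone proves nothing. Keep significantly enriched transcripts as candidates, starting at eightfold, and report the rest as indistinguishable from background.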